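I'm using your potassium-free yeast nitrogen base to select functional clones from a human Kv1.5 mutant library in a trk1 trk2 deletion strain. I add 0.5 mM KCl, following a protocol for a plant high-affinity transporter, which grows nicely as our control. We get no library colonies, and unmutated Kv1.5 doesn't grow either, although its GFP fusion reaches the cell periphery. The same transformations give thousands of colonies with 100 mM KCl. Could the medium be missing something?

The medium is probably fine, given your controls, but 0.5 mM KCl is likely too low. Kv1.5 opens on depolarisation, so it should be mostly shut at yeast's very negative membrane potential. Such channels may rescue only just below the host's own growth threshold, around 5 to 10 mM for hERG. That varies between labs and may not hold for Kv1.5, so titrate first.

Spot washed wild type, empty vector and a channel control such as KAT1 on 0.5, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, and follow them for five days at room temperature and 30°C. Select where wild type best beats vector while vector barely grows.

If it never does, replate your 100 mM colonies, pooled and washed, at the highest concentration where vector fails. Expect any hits to be mutants that open at negative voltages, and confirm them by retransformation. To find normally functioning clones in that case, use mammalian cells with thallium flux or automated patch clamp.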